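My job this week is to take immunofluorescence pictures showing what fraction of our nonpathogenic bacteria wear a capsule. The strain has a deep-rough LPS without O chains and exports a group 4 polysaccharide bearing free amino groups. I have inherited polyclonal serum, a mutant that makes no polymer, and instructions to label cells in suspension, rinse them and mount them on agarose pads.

A dark cell in these pictures could be one whose capsule I rinsed off. Nothing ties this polymer to LPS, and labeling for a microscope involves as much handling as labeling for a cytometer. I should secure the coat first, since fixing the finished preparation would preserve only what remained.

After one gentle spin and no rinses, the cells will go into plain PBS with 0.5% formalin at 2 × 10^7 per mL, rocking overnight at room temperature. Only then will I wash, label with primary and secondary antibodies, and mount. My instinct is to keep aldehyde away from an amino-bearing antigen, yet those groups probably allow it to be cross-linked in place, and polyclonal serum can still bind.

This rests on experience with only one polysaccharide. I will image live and fixed halves of several cultures at identical exposures, alongside mutant and preimmune controls, looking for brighter, more reproducible specific labeling. Dimmer labeling would make me shorten fixation. An antibody against a periplasmic protein will tell me whether I have exposed internal material.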